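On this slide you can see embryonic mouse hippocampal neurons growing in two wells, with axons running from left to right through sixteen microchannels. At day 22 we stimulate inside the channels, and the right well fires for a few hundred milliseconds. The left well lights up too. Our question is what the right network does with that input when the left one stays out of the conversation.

Many of you will suggest tetrodotoxin on the left. But you could be left with a tenth of your responses, most likely because the stimulated axons get blocked too, whatever your flow calculation promises. Silence the synapses and spare the cable. Add 50 µM each of the glutamate antagonists CPP and CNQX on the left, fill the right well two millimeters higher, and wait twenty minutes. Few cultures have been tested this way, so stimulate again and see for yourself. The left should stop bursting, and the right should keep answering.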